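Why might soaking achieve nothing? A dissolved radical can boost magnetic resonance signals from fungal walls, yet intact fungus steeped in it may gain no boost until ground, probably because the radical cannot approach the packed polymers. In general, an agent applied from outside reveals only what it reaches.

**Exercise**

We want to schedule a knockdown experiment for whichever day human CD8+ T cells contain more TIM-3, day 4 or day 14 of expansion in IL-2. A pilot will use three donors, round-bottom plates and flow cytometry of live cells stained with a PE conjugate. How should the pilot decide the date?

**Solution**

This pilot also probes an unopened object, so whatever is enclosed will be missed. The antibody corresponds to the radical, and the cell membrane to the dense wall. Late effectors happen to hold much of their TIM-3 internally, so the pilot could wrongly favour day 4. Cytometry needs whole cells, so detergent must replace grinding.

Because surface TIM-3 can fall while the total rises, measure both. Surface-stain two aliquots, fix in 2% paraformaldehyde for 15 minutes, and try five minutes in 0.1% Triton. Block, then restain only one to obtain the total. Choose the day with the higher background-subtracted total, once a whole-cell immunoblot agrees.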